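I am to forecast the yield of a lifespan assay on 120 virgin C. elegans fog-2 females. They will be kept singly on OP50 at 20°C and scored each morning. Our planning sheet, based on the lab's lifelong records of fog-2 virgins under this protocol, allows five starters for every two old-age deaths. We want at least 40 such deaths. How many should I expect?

I'm taking a ready-made rate and applying it to a new cohort. That goes wrong when the rate was learned on a different class, as when a helix predictor's general accuracy is promised for one protein family that it handles badly.

A hermaphrodite figure would do that here, promising over 90% retention. Females may manage only 40–45%, since vulval rupture can claim over half of virgins, and internal hatching half of those briefly mated. Labs report mixed results, so the rate needs checking against local records.

But local records are what this sheet is built from, with the same genotype, mating status and handling, followed for life. There is no second class, and any ruptures are already included. I'll forecast 120 × 2/5, or about 48 deaths, and proceed as planned.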